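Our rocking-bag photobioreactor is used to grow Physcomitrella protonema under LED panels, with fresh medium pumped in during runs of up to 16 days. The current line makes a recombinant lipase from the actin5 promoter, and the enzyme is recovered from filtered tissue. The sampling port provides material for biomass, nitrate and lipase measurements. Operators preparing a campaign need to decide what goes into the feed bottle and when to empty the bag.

1. Keep glucose and sucrose out of both the starting medium and the feed. Although carbon feeding is routine for other cells, 1% sugar can strip this moss of most of its product in two to three weeks, and glucose buys little biomass. That knowledge comes from flasks of one line, so verify any proposed exception against sugar-free bags over a complete run.
2. Seed about 100 mg dry weight per litre into Knop medium with microelements and 1 g/L MES, pH 5.5. Provide light and aeration to sustain photosynthesis.
3. Try 10 µM 1-naphthaleneacetic acid on day 3, alongside later dosing and no dosing. Early auxin tends to work better in fed-batch operation.
4. Track biomass, nitrate and lipase in three runs per condition. Appearance is no substitute, because caulonema form under both helpful auxin and harmful sugar.
5. Select on lipase per gram times total fresh weight, as auxin may shrink the crop.
6. Empty the bag at the measured maximum, watching closely around days 7–9. Extra nitrate should not be relied on to hold the product beyond it.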